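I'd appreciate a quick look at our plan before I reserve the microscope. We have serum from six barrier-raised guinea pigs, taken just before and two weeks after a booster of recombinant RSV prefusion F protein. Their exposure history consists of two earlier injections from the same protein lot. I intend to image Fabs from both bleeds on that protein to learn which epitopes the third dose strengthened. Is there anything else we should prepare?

Your plan is sound as it stands. Extra antigens help when a booster recalls antibodies primed by a different, related strain, since their Fabs may bind the booster protein too loosely to be seen. Your animals have only ever met this one F protein, so the priming antigen is already in your experiment.

Complex each bleed's Fab with it, purify by size exclusion, and stain after equally short delays. Classify the particles and report sites that emerged or gained occupancy, remembering that occupancy reflects both affinity and antibody abundance.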